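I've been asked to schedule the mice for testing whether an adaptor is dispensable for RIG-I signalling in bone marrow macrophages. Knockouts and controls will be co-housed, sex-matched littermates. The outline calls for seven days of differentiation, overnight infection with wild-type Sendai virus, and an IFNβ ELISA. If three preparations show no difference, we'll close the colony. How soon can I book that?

Background and microbiota differences would be the obvious concern, but co-housed littermates largely take care of those.

What troubles me is hanging an irreversible step on one readout from a challenge that fights the response it provokes. Such a test may register total failure yet miss a partial or single-branch defect.

In fibroblasts, wild-type Sendai gives normal interferon without TRAF6 even though TRAF6 contributes, possibly through the action of its antagonists. For macrophages and our adaptor this is only a suspicion, but we could lose the colony to a false negative.

Matching interferon with this virus alone won't establish dispensability, so the date must wait for a wider test. I'll split each preparation among wild-type Sendai, an established C- or V-deficient strain at equal dose and time, Newcastle disease virus, and transfected in vitro-transcribed double-stranded RNA. I'll collect medium for IL-6, IFNα and IFNβ, lysates for IRF3 dimers, and early and late RNA for IκBα and non-α4 IFNα, covering NF-κB and IRF7. I'll book closure only after those results, keeping mice available for a rescue experiment.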